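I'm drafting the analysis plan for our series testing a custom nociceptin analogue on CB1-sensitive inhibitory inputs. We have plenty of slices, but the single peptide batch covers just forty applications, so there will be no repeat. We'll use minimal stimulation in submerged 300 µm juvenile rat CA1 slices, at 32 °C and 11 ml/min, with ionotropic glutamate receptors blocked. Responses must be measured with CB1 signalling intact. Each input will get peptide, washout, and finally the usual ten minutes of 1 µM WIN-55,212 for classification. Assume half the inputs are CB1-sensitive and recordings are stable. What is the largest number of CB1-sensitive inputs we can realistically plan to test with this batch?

If we take inputs as they come, forty applications give us about twenty CB1-sensitive ones, with a binomial standard deviation of about three. But that spends half the peptide on inputs we later reject. Since slices are plentiful, we should ask whether we can recognise the right inputs beforehand.

We cannot simply move WIN to the start. It is lipophilic and washes out of slices poorly, even at our flow rate, and reversing it with an antagonist would violate the requirement for intact CB1 signalling. Stimulating several inputs per application could raise the count, but holding multiple well-isolated minimal inputs is demanding, and they would not be independent tests, so we should not budget on that.

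We do have a reversible screen in depolarisation-induced suppression of inhibition, or DSI. Assuming we are recording whole-cell from pyramidal neurons, a step to about 0 mV for a few seconds releases endocannabinoid and suppresses CB1-bearing terminals, which recover within a minute or so. It works in juvenile CA1 and survives ionotropic glutamate blockade, because voltage-gated calcium entry triggers it. A few brief trials should leave signalling intact. Failures under minimal stimulation could mimic suppression, so we average repeated trials and require recovery to baseline. We also need a pipette solution with modest calcium buffering.

Some sensitive inputs will show weak DSI and be discarded, but that costs only slices and time, although our conclusions will then apply to DSI-positive inputs. Only false positives waste peptide, and clear, repeatable DSI should produce few. The final WIN application still confirms each classification.

So we screen roughly eighty inputs, perhaps more, and give peptide only to those with convincing DSI. We can plan on close to forty CB1-sensitive inputs, with the remaining risk being that a few fail WIN confirmation and leave us in the mid to high thirties.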